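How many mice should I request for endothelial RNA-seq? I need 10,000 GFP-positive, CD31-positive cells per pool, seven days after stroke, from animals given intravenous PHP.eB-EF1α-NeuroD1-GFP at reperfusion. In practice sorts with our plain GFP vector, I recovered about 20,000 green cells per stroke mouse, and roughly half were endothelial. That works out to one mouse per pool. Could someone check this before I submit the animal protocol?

Your arithmetic is fine, but both inputs come from the wrong vector. Cargo can change which cells are labeled even when capsid and promoter match. With NeuroD1 under these conditions, a safer starting assumption is that about 1% of green cells will be endothelial by day 7.

Use this formula:

Mice per pool = cells required / (green cells recovered per mouse × target fraction).

If total recovery stayed the same, you would need 10,000 / (20,000 × 0.01) = 50 mice per pool.

That 1% rests on little evidence, and your recovery may change too. Before requesting the full cohort, give a few stroke mice the actual NeuroD1 construct at your planned dose and timing, and measure both inputs by cytometry on day 7.

Also consider sorting on CD31 regardless of GFP in both arms. That asks how the endothelium as a whole responds, and it should take far fewer animals. Endothelial cells without visible GFP can still contain NeuroD1 RNA and have altered gene expression, so test that fraction for cargo RNA and vector genomes.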